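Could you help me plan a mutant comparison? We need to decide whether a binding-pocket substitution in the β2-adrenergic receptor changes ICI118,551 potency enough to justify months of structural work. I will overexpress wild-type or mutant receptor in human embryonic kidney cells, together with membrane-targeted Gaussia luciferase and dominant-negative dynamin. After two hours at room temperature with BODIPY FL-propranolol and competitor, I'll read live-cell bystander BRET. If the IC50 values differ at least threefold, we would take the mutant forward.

Move the binding incubation onto ice for both constructs. Under your proposed conditions, low ICI118,551 concentrations drive the wild-type signal upward, and dominant-negative dynamin does not prevent it. Your fold change would then rest on a reference curve that isn't simple competition. Ice restores the regular wild-type curve.

1. Put both constructs on one plate, each with its own tracer-only and tracer-free wells.
2. Wash into modified Krebs–Ringer medium at pH 7.4, then add 300 nM tracer and the competitor series.
3. Hold the plate on ice for two hours.
4. Add 5 μM native coelenterazine and measure the 530/480 ratio at 27 °C.
5. For each construct, set the tracer-free ratio to 0% and the tracer-only ratio to 100%, and fit a one-site curve. Expect a wild-type IC50 of about 10 nM.

Temperature affects binding rates and affinity, so the comparison describes potency against this tracer in the cold. Divide the mutant IC50 by the wild-type IC50 from the same chilled plate, and apply your threefold rule to that ratio.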